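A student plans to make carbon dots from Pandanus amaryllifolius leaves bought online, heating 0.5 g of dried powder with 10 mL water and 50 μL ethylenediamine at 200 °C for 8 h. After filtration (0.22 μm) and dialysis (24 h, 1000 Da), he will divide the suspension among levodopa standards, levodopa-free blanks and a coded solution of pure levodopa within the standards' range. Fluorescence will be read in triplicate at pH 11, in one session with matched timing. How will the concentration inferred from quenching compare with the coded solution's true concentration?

The comparison depends on whether the coded solution behaves like a standard of the same concentration. Leaves bought online could vary in age, origin and drying, changing the dots' brightness and response. For that to bias this result, though, the standards and the coded sample would have to receive different dots. He is dividing one suspension among all of them, so its properties are built into the calibration. Variation between purchases would matter when reusing the curve with a later preparation, but it contributes nothing here.

The other point I would consider is that levodopa oxidizes readily at pH 11. Its coloured products can absorb excitation and emission light as well as quench the dots, so the signal may not reflect an interaction with intact levodopa. That would bias the inferred concentration only if oxidation proceeded differently in the coded solution and the standards. Both contain pure levodopa and are read at the same pH, in one session, with matched timing. With similarly fresh solutions, equal concentrations should oxidize to the same extent and dim the fluorescence equally. Any remaining difference should be small, and there are no other sample ingredients to absorb light or slow the reaction.

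I would expect the inferred concentration to agree with the true value within the uncertainty of the calibration, with no systematic tendency to run high or low. He should interpolate using the curve the standards actually follow, even if it bends, and expect poorer relative precision near the bottom of the range, where the signal differs little from the blank. That agreement would show that this batch can quantify pure levodopa under these conditions, while leaving the quenching mechanism and performance in real samples as separate questions.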